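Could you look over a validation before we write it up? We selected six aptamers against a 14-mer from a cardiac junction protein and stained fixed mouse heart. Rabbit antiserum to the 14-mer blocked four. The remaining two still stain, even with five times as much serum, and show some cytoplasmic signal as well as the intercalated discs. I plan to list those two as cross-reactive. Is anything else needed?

That label could misreport two perfectly good aptamers. Antibodies can cluster on seven or eight residues of a 14-mer, perhaps because the rest is conserved, while aptamers are free to select the remainder. Raising the dose fivefold cannot add antibodies the rabbit never made. Call both unresolved while you do two experiments.

Begin by finding out whether they can bind peptide that your antibodies are holding.

1. Collect the antibodies from your blocking serum on protein A beads and wash them.
2. Leave half for an hour in 3 µM peptide and half in buffer, then wash three times. A parallel set made with pre-immune serum will reveal nonspecific peptide sticking.
3. In separate tubes, expose both halves to each questionable aptamer and to one of the blocked four, at 1 µM for an hour.
4. Wash three times, release the DNA with 0.15 M NaOH, and neutralise with equimolar HCl.
5. Determine copy numbers in replicate by real-time PCR with a standard curve. Enrichment is recovery with peptide divided by recovery without.

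You are looking for enrichment of your two while the blocked aptamer stays near background.

Then turn to the heart sections. Pre-incubate each aptamer at 250 nM with a 50-fold molar excess of recombinant protein, and keep it present throughout staining. Their signal should decline, while an aptamer to some unrelated protein should stain normally. Follow with an aptamer pull-down from heart homogenate and an antibody blot. Also try heat-induced retrieval to see whether the patterns converge, as the cytoplasmic signal could reflect differences in epitope exposure.

If the results line up, report binding consistent with a site that your antiserum does not cover. If they fail and the controls work, cross-reactivity becomes the better explanation. Avoid claiming a mapped epitope, a distinct conformation or exclusive binding. Knockout heart would be your strongest test of specificity.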